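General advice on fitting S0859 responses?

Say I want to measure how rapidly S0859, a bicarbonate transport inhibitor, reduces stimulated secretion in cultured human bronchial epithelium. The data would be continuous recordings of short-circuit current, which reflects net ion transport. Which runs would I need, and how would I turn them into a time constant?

**Best answer:** In these cultures, S0859 sends the current slightly up before it falls modestly. An exponential starting at addition lumps both movements together, so find out when the rise ends.

1. Display secretion as positive. Give matched cultures amiloride to block sodium absorption, 10 µM CFTRinh-172 to block the CFTR anion channel, 100 µM CPT-cAMP for stimulation, and bumetanide to block chloride uptake. Follow with S0859 or its solvent.
2. In test cultures, move CFTRinh-172 to the end, and add S0859 once the current is stable.
3. If the blocked traces agree and the tests show no early rise, fit once mixing is complete. If a rise appears, time it and begin by trying a fit that excludes it.
4. You can alternatively try an approximate subtraction of the blocked response, provided it returns to baseline. If it settles lower, subtracting would cancel real inhibition.
5. Use I(t) = I∞ + A·exp(−t/τ), with final level I∞, amplitude A and apparent time constant τ, which includes drug access.
6. Calculate plateau inhibition as the S0859 drop divided by total CFTR current, meaning stimulated current before bumetanide minus current after CFTRinh-172. Use the absolute drop if the blocked trace settles below baseline.
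7. These adjustments lack kinetic validation, so refit from further along. Keep τ if it is steady. If it changes, or the rise obscures most of the decline, keep only plateau inhibition.

**Comment:** What actually makes it go up? Would I do anything differently if I knew?

**Reply:** The cause is unsettled. Calcium-activated chloride channels are a candidate, because their blocker CaCCinh-A01 inhibits the rise in human bronchial cultures, but S0859 could be acting through other transporters. The steps rely on observed timing, so they apply either way.

If you need the early decline, check whether CaCCinh-A01 removes the rise while sparing cAMP-stimulated current, as it can inhibit CFTR too. There is no established dose, so try pretreating with the lowest that does both. If none does, leave it out and follow the steps above.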